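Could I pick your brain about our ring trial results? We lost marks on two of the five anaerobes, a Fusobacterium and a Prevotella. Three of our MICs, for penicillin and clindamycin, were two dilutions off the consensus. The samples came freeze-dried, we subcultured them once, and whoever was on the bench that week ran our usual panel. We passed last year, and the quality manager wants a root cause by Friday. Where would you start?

I'd start with the direction of the errors and that week's worksheets. My best bet is poor recovery, since one subculture after freeze-drying can leave these fastidious organisms sluggish.

- If the MICs were low, suspect weak growth, a light inoculum or early reading. Check growth controls and the jar or chamber records.
- If they were high, suspect a heavy inoculum, mixed culture or degraded panels. Check purity plates and QC by lot.
- If they went both ways, have two people read endpoints independently, and check transcription.

Subculture retained material today, or request replacements, and compare MICs after one and three passages alongside your control strain. That may run past Friday, so give the quality manager a provisional cause, the confirmation plan and a review of potentially affected patient results.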